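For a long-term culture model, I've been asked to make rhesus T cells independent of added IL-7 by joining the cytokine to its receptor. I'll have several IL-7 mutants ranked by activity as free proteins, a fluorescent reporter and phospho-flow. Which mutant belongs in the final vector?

That ranking may not survive tethering. It reverses for one orthogonal IL-2 pair in cultured mouse regulatory T cells, cause unknown, and I'll have to test whether rhesus IL-7 does likewise. I'll pair weak and strong mutants with the same assortment of linkers, mix carriers with untransduced cells and remove cytokine. Then I'll divide the fluorescent fraction at day five by its day-one value, because a lone signaling result can flatter a poor fusion. The vector gets the top scorer among constructs that don't raise phospho-STAT5 in nonfluorescent cells.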